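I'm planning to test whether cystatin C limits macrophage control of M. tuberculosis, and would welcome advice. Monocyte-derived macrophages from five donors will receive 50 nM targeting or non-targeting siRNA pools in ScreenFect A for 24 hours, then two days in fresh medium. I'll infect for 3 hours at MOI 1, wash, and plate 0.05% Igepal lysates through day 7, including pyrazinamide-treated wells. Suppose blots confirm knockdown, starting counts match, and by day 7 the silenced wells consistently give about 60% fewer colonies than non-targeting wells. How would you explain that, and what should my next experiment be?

Cystatin C inhibits cysteine cathepsins, including B, L and S, so removing it could plausibly make macrophages more hostile to the bacteria. Matching starting counts argue against reduced uptake.

The main alternative I would consider is host cell loss. Plating lysates assumes that infected cells remain in the well, since detached cells take their bacteria away with the medium. To explain your result alone, silencing would have to remove roughly 60% of the infected cells relative to controls, which should be obvious under the microscope. Your non-targeting wells share the reagent and RNA dose, the cells have two days to recover, and equal starting counts suggest comparable monolayers. Late, knockdown-specific death is possible, but nothing here points to it.

Transfection methods were largely developed on cell lines, whereas primary macrophages are harder to transfect and readily sense foreign RNA. Your blots settle delivery, and the control pool covers general stimulation. A sequence-specific off-target effect remains possible, although pooling dilutes each sequence's contribution.

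The likeliest explanation is that cystatin C does limit macrophage control, probably by restraining cathepsins. The roughly 0.4 log reduction could reflect slower growth or more killing, which your time course will help distinguish. Next, repeat the knockdown with independent siRNAs, with and without a cysteine cathepsin inhibitor such as E-64d in both silenced and control wells, and measure cathepsin activity and cell numbers alongside colonies. If activity rises on silencing and the inhibitor closes the colony gap, you will have good support for that mechanism.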